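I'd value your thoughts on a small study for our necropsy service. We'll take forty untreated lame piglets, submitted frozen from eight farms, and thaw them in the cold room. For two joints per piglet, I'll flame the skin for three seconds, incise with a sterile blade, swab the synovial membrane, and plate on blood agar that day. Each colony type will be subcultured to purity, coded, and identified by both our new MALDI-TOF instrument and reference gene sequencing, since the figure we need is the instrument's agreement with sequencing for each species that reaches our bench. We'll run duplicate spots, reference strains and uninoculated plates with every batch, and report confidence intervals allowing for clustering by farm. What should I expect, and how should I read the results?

Eighty joints might yield something like forty to a hundred isolates, although that is a rough guess. I would expect a few common organisms, such as Streptococcus dysgalactiae, S. suis, Staphylococcus hyicus, Trueperella pyogenes and E. coli, followed by a tail of species seen once or twice.

Freezing may kill fragile organisms, plain blood agar will largely miss Glaesserella and mycoplasmas, and a three-second flame may let some skin flora through. These would be serious risks in a study of what causes lameness. Here they mainly change which species you get to test, and a contaminant is still a valid comparison between two identification methods. Freezing is also unlikely to distort the spectra, because you will be analysing fresh subcultures many generations later. Purification and coding deal with mixed colonies and biased reading.

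The tighter limit is the number of isolates per species. Perfect agreement on thirty independent isolates gives a lower 95% limit near 88%, on ten about 69%, and on three about 29%. Both joints of a piglet, and several piglets from one farm, may carry the same clone, so twenty isolates could hold little more information than eight. Your allowance for clustering addresses this, though with only eight farms the intervals will themselves be approximate. Duplicate spots tell you about repeatability and do not increase the sample size.

I would expect high agreement for the common species, with failures concentrated among close relatives and veterinary organisms poorly represented in the library. Some of those disagreements may reflect the limited resolution of the sequenced gene, so they need not all be instrument errors.

Go ahead as designed. Read each species' agreement together with its count and interval, treating common species as useful evidence and rare ones as provisional. The figures will describe how the instrument performs on what grows at your bench from frozen submissions, and they should not be read as the prevalence of joint pathogens.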